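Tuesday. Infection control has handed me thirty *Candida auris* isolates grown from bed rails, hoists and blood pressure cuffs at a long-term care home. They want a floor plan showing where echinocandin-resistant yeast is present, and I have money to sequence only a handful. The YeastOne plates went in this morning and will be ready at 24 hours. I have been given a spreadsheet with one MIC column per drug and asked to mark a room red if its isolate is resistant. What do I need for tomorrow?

Above all, I need to look at the actual growth in any caspofungin row that is pink from end to end. I will put the plate over a magnifying mirror, compare each well bottom with the drug-free control, and take the lowest concentration where growth is down by about half. The color gets no say in that reading. Only if no well drops that far will I enter an off-scale MIC.

My reason is that pink means the cells are metabolizing, and wild-type *C. auris* can keep doing that while caspofungin holds back its growth. An *FKS1* mutant gives the same pink row. If one wild-type clone with this habit has spread through the home, I could paint a whole corridor red for nothing.

Rows that do change color are simpler. I will take the first purple or blue well and pass over any return to pink higher up. The spreadsheet needs an extra column saying which endpoint I used.

Should I read the other drugs by growth while I have the mirror out? No, because that would let more resistant isolates pass as susceptible. Micafungin, anidulafungin and fluconazole stay on color.

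That also settles my sequencing budget. Isolates above 0.25 mg/L for either micafungin or anidulafungin go for *FKS1* sequencing. Waiting for the tentative CDC breakpoint of 4 mg/L would lose many mutants. No room turns red on caspofungin alone, and flagged rooms stay provisional until confirmed.

I should be honest that this is an off-label judgment by eye. It rests on thin evidence, with mutants from clade I only, and my cutoff is just a screen. To check it here, I will borrow sequenced mutants and wild types, some with all-pink rows, and have two colleagues score both endpoints blind. We will run reference microdilution from the same suspensions and count false resistance and false susceptibility. I will compare with genotype as well, since the reference can also miss mutants.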